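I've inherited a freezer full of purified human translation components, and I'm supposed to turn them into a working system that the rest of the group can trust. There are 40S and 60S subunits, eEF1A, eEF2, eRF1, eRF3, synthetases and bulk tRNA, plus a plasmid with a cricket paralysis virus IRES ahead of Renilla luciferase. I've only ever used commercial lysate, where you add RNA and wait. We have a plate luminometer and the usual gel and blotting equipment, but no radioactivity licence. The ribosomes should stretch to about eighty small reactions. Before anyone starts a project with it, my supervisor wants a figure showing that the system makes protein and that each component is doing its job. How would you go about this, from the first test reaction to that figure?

I'd get one complete reaction working, optimise magnesium, and then run dropouts. This IRES needs no initiation factors, so your set should suffice, although eEF1B helps if you can get it. First aliquot the ribosomes, sequence the plasmid to confirm the reading frame, stop codon and next in-frame stop, and test your uncapped transcript in commercial lysate.

Start with 10 µl containing 25 mM HEPES pH 7.5, 100 mM potassium acetate, 4 mM magnesium acetate, 0.25 mM spermidine, 1 mM DTT, 1 mM ATP, 0.5 mM GTP, 0.1 mM each amino acid, 15 mM creatine phosphate, creatine kinase and RNase inhibitor. Add roughly 0.2 µM each subunit, 0.2 µM RNA, 5 µM eEF1A, 0.5 µM each of eEF2, eRF1 and eRF3, 0.5 mg/ml tRNA and 50 nM each synthetase. Prebind the refolded RNA to 40S for five minutes, then add 60S and the rest. Incubate at 32 °C beside a no-RNA control, reading 1 µl samples over three hours. Expect far less light than lysate gives.

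Spend about twenty reactions on setup, trying 2 to 7 mM magnesium first. If everything stays dark, spike the mix into a lysate reaction to check for inhibitors, check RNA survival on a gel, and try precharged tRNA, since one dead synthetase stops everything.

Then run three independent sets of twelve reactions: complete, no RNA, cycloheximide, and omissions of 40S, 60S, eEF1A, eEF2, synthetases, tRNA, eRF1, eRF3 and both release factors. That leaves about two dozen for add-backs and repeats. Release factor omissions may barely lower the endpoint, because ribosomes can eventually misread the stop codon and make a longer, possibly still active enzyme. This varies between systems, so check by blotting early and final samples for Renilla on a neutral Bis-Tris gel, with and without RNase A. A slower band that survives RNase suggests readthrough (0.11 kDa per extra codon), while one that collapses is unreleased peptidyl-tRNA. Since eRF3 mainly speeds release, look for a delay. If nothing shifts, blot the subunits for contaminating release factors.

The figure would show the time course, the dropouts as individual points on a log scale, and the blot comparing product size with and without release factors, which may be your clearest evidence that they work.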